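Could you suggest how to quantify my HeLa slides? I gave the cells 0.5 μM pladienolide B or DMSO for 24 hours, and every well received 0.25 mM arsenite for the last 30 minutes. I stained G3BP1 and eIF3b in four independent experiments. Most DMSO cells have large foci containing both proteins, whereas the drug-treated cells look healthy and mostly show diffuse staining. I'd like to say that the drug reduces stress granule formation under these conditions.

Your direct comparison of drug and DMSO will answer that. Experiments with splicing inhibitors go wrong when the cells are never stressed. The controls then have no granules to lose, and any drug-induced puncta can be mistaken for increased assembly. All your wells received arsenite, so the controls contain ordinary stress granules and a decrease means what it appears to mean.

Go ahead with routine scoring. Code the filenames, outline the cells, and fix one definition of a granule before decoding. Calculate the percentage of positive cells for each condition in each experiment. Plot the four pairs, and report their mean difference with a confidence interval.

Measure granule area in the cells that remain positive, too, since partial suppression can appear as smaller granules. Nest those measurements within experiments so that individual granules are not treated as independent replicates.

If the counts agree with your impression, write that pladienolide B pretreatment reduces arsenite-induced stress granule formation in HeLa cells at this dose and time. The slides you have are sufficient for that claim.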